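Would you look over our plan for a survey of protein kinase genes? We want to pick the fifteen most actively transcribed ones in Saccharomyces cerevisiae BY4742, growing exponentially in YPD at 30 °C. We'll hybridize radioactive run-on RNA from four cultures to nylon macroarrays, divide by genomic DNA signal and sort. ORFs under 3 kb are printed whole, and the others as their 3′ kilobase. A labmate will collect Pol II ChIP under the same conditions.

Add a length correction before you sort. On these arrays, yeast run-on signal drops with ORF length more steeply than Pol II ChIP signal, which drops only slightly. Dividing by genomic DNA leaves that difference intact, so your list would favor short kinase genes.

1. Average the four DNA-normalized replicates, keeping the whole genome for now.
2. Take log2 of these values and of your labmate's ChIP values, and convert each set to z-scores.
3. Separate whole-ORF probes from 3′ probes. In each group, fit each assay against ORF length by lowess, starting at a 20% span.
4. At every gene's length, calculate fitted run-on minus fitted ChIP, and subtract that gap from its run-on z-score. This matters most, since merely aligning the two probe groups leaves the decline within them.
5. Multiply by the original log2 run-on standard deviation, add the original mean and raise 2 to the result.

Now extract the kinases and take the top fifteen by corrected value, listing each one's uncorrected rank alongside.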